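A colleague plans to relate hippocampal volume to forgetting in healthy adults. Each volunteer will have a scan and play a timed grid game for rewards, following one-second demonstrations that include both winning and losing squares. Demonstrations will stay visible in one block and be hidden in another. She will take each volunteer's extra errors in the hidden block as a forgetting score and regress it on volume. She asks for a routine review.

**Review:** Some of the worst "forgetting" scores will belong to people who remembered every square shown. Around one in seven adults habitually copies hidden demonstrations completely, losing squares included, and the regression would treat this as ordinary forgetting.

First identify, in each block, volunteers who reproduce everything on at least half the trials with a losing square. Whether they have adopted another goal or reached a memory limit is unknown, so excluding them would not isolate memory. Rename the score "extra errors", and present the full-sample regression with the copiers also shown separately.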